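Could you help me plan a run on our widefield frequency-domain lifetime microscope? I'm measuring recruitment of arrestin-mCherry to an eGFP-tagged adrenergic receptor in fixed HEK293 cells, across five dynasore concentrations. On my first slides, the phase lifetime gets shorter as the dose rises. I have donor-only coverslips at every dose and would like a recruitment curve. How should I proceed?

Start with blanks, because dynasore's own fluorescence could produce that trend. It can remain after fixation and permeate the mountant, and its fast emission shortens phase lifetimes too. Your matched coverslips can expose this, but differing expression and quenching make them unreliable corrections. At each dose, including zero, mount cell-free and untransfected coverslips and view both channels without background subtraction. If you have polarisers, check that donor-excited acceptor anisotropy falls along with lifetime. Wherever drug light dominates, report recruitment as unmeasurable and move to an inhibitor that passes these blanks.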